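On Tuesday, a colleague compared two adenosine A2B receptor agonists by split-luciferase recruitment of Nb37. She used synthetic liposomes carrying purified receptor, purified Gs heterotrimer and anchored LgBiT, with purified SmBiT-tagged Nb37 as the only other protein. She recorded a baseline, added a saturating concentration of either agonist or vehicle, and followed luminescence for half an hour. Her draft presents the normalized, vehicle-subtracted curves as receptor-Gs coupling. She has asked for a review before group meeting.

Most people would begin by normalizing to baseline, subtracting vehicle and reading the difference as Gs coupling. Here that is correct.

The interpretation becomes unsafe in cells where A2B also activates Gq/11, because some Nb37 recruitment then depends on that family. Such experiments call for a 30-minute pretreatment with 1 µM YM-254890, maintained during recording. Her liposomes, however, contain Gs as their only G protein. A Gq/11 inhibitor would have no target, so she has no reason to add one.

She should keep her calculation. Each well's luminescence, L, is divided by its mean baseline, L₀, and the response is mean(L/L₀, agonist) − mean(L/L₀, vehicle). She can then inspect the full curves, integrate both over the same interval, and compare the agonists within each liposome preparation. Variation between independent preparations should supply the error bars.

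The figure can go to group meeting with its present label. Its legend should say that coupling was measured with purified components.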